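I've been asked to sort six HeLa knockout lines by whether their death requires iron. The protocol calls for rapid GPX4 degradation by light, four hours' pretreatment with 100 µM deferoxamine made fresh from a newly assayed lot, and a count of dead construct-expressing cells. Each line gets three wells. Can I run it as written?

The obvious worry is spoiled chelator, but fresh solution from an assayed lot disposes of that. What bothers me is that I'd be classifying the inside of an intact object with a probe applied outside. If the boundary stops the probe, I get a negative that repeats perfectly. Whole insect glands can mislead this way: the wall excludes a dye, and a species seems to have lost lipid that it still has.

For me the wall is the cell membrane, and the dye is deferoxamine, which probably reaches too little internal iron. I could label a line iron-independent and credit the missing gene. Nor can I trust the four hours, since deferoxamine can block spread yet fail to save triggered cells after twice that long.

Experience elsewhere is mixed, so I'll first compare it with membrane-permeable 2,2′-bipyridyl in parental cells. I'll use 100 µM from an hour before light onward, with 0.1% DMSO and dark toxicity controls, marking expressing cells beforehand. Since bipyridyl binds other metals, I'll corroborate with 3–5 µM ferrostatin-1 before illumination. Then I'll sort the lines by bipyridyl rescue.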